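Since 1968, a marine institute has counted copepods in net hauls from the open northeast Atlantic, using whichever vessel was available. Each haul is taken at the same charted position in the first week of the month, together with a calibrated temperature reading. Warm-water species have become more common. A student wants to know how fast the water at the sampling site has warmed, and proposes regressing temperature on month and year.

**1. When can a long shipboard record misrepresent warming?**

When routes shift across temperature gradients, the change in position can cancel or reverse the warming signal, even after adjustment for latitude and month. Such records need the same model fitted to sampled locations and the full regional grid.

**2. Could that happen here?**

No. The vessels changed, but every haul came from one position on one schedule.

**3. What should the student do?**

She should fit temperature = month effect + b × year + error, as proposed, and report b with its interval as the site's warming rate.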